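Residual activity becomes important when a weakened system receives a strong input. Consider a plant hormone receptor engineered to answer a different chemical. It seems deaf to the original hormone at low doses but responds at high ones, probably through leftover affinity. Insensitivity established at one signal strength need not hold at another.

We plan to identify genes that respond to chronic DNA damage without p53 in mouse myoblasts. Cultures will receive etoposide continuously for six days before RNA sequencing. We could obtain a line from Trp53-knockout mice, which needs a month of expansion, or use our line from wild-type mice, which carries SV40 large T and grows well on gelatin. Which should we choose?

One option removes a protein, while the other merely restrains it, and restraint may give way as stimulation builds. Large T is comparable to the altered receptor pocket, and six days of damage to the high dose. Any surviving p53 activity would lengthen the list of supposedly independent genes.

Choose the knockout. Mouse fibroblasts with large T cannot be considered p53-null, since persistent telomere uncapping induces their p53 targets and halts proliferation, probably by activating enough p53 despite inhibition. Whether etoposide does this in myoblasts needs testing. Before using the convenient line, compare Cdkn1a, Mdm2 and Gdf15 in both lines, untreated and after the full exposure. A coordinated rise confined to the large T line would disqualify it.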